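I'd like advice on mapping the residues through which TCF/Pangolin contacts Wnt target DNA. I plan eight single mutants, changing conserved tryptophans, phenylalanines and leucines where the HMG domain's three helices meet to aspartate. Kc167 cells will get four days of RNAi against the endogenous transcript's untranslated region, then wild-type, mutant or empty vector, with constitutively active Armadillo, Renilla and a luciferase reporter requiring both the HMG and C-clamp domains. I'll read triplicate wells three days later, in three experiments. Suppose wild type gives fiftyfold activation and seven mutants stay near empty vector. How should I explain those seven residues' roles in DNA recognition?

The comparison with wild type identifies DNA contacts only if each mutant is otherwise the same protein: folded, equally abundant and nuclear. Fiftyfold activation shows that the knockdown and rescue work well, so residual endogenous TCF is not a serious concern. Renilla corrects for transfection and cell number, but it cannot correct for how much functional TCF each construct produces.

That difference is likely to dominate here. Conserved tryptophans, phenylalanines and leucines where the three helices meet form the HMG domain's hydrophobic core. Aspartate both removes their packing and places a charge in a nonpolar interior. The cost is roughly several kcal/mol per substitution, comparable to or greater than the entire folding stability of this small domain. Most such mutants should therefore misfold, and some may also be degraded or mislocalised. Since the reporter needs a working HMG domain, they would read near empty vector whether or not the original side chain ever touched DNA.

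Some hydrophobic HMG residues do contact or intercalate into the minor groove, but this assay cannot distinguish them from structural ones. Seven failures out of eight is just what core disruption predicts. Equal bands on a western blot would not settle the matter, because a protein with an unfolded domain can still accumulate. Loss of binding in a gel shift would be equally ambiguous.

The seven residues should not be assigned roles in DNA recognition from these data. The supportable statement is that they do not tolerate aspartate, most likely because they maintain the HMG fold. To map contacts, use the LEF-1–DNA structure to choose exposed residues on the concave binding face and in the basic tail, including the intercalating methionine, and make alanine or conservative substitutions. Check expression and nuclear localisation, confirm folding of the purified domains by circular dichroism and thermal melting, and then measure DNA affinity. Mutants that remain folded but lose binding are the credible contact candidates.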